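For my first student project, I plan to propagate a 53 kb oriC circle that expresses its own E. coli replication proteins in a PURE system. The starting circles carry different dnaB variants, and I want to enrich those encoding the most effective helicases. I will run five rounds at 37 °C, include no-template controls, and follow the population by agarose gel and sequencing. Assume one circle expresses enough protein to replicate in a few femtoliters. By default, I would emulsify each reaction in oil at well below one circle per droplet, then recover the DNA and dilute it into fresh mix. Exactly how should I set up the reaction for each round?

I need each dnaB variant to copy only the circle that encodes it. In a shared volume, helicases would load onto any oriC, and I could get convincing gel bands for five rounds with no selection on function. The emulsion prevents that, provided a lone circle can make enough protein to replicate.

That depends on droplet size. My assumption covers a few femtoliters, and a 2 µm droplet holds about 4 fL. A 20 µm droplet would dilute the proteins a thousandfold, so I need the fine emulsion. At 0.1 circles per droplet, about 95% of occupied droplets hold just one. That loading is roughly 40 pM, or 1.4 ng/µL for a 53 kb circle, so 10 µL samples about 250 million circles, which leaves little danger of a bottleneck.

Could short oriC deletion products take over? They might multiply in the droplet where they arise, but after redistribution most will be alone and unable to make the missing proteins. Low occupancy keeps them in check, and my gels would reveal them. Shearing during emulsification could cost me some templates, but it should be blind to dnaB genotype, and substantial loss would show as poor full-length recovery.

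The subtler problem is saturation. If every adequate helicase exhausts its droplet before I stop, I will remove dead variants but barely distinguish good ones from the best. Nothing in my assumption excludes that, so incubation time matters.

I will keep the emulsion. Each round, I will assemble the PURE mix with dNTPs on ice, add circles to about 40 pM, disperse it in surfactant-containing oil as roughly 2 µm droplets, and incubate at 37 °C beside the no-template control. I will stop while DNA is still accumulating, at a time chosen from one initial time course. Then I will break the emulsion, gently purify the DNA away from its proteins, and quantify it to restore the same loading in fresh mix. Run this way, the risk of helicase sharing defeating the selection is small.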